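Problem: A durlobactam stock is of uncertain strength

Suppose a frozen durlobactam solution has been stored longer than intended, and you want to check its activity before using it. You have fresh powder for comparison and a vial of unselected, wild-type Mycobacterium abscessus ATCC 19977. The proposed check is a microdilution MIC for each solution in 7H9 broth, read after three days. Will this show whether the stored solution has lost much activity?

The test organism is the unselected wild type, and that makes broth a sound choice. Its durlobactam MIC is about 4 mg/L in 7H9 and about 8 mg/L on 7H10 agar, so the methods agree within one dilution.

Broth becomes misleading when the aim is to find acquired resistance. A derivative lacking PonA1 shows more than a sixteenfold increase on agar at five days, but no more than a doubling in broth at three. Such a strain calls for agar dilution. Here, one susceptible culture is being used to compare two drug solutions, and there is no acquired resistance to overlook.

1. Make a reference solution from the fresh powder, at the same nominal concentration as the stored stock.
2. Prepare duplicate twofold series of each in 7H9. Final concentrations of 0.25 to 64 mg/L will bracket the expected endpoint.
3. Inoculate both series from a single suspension at your usual density. Include drug-free growth controls and uninoculated sterility controls.
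4. Incubate the plates together for three days at 37 °C.
5. Confirm that the growth controls have grown and the sterility controls are clear. Read the lowest concentration that prevents visible growth, and record it with the medium and day.
6. Check that the fresh solution gives roughly 4 mg/L. If it is more than one dilution away, look into the inoculum, medium and dilutions before judging the stock.

A one-step difference between the solutions falls within normal variation, so this check detects substantial deterioration and cannot certify an exact concentration. If the stored stock repeatedly gives an MIC at least four times that of the fresh solution, discard it. If they agree within one dilution, accept it for routine MIC work on the strength of the broth test.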